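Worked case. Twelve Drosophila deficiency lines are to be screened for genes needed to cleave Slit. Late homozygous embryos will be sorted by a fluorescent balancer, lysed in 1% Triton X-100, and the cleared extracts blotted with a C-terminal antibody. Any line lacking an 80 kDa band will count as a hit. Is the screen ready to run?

The screen scores an absence in just one fraction. Since a protein's fragments can differ in extractability, a product left undissolved looks like a product never made. Poor recovery of C-terminal Slit could thus turn normal lines into hits.

Loss of this band alone does not measure cleavage. Laboratories differ for reasons unknown: the fragment may be plain at 80 kDa, or rarely evident until collagenase reveals it near 40 kDa.

Pilot the assay on wild type, checking both sizes and the roughly 150 kDa N-terminal fragment. Include amontillado protease mutants, in which a true 80 kDa band nearly vanishes. If wild type shows neither C-terminal band, blot a hot SDS extract of the pellet and the medium from dissociated embryos. Test possible matrix retention by incubating washed cells with and without about 1 mg/mL type VII collagenase for 20 minutes at room temperature. Begin screening once wild type gives a dependable fragment, and confirm hits with the N-terminal antibody.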